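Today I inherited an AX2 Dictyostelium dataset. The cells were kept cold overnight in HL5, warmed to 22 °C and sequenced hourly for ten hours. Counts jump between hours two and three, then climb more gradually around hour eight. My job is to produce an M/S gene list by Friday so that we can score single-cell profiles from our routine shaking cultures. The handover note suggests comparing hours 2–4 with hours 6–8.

That comparison would probably label growing G2 cells as M/S. The first division after cold shock poorly reproduces normal M/S expression, and growth transcripts already peak by hour three. The usual M/S transcripts crest ahead of the second division.

I will therefore select genes peaking at hours 5–7 and significantly above hour 3, leaving out hours 0–2. Support for those timings is slim, so I will first check that cytokinesis-cluster markers from our routine cultures peak in that window and growth markers near hour 3, and adjust if needed.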